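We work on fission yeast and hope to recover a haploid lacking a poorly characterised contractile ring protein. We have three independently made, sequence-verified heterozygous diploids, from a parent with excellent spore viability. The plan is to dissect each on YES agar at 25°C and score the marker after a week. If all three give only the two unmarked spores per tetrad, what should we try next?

An accidental second mutation would be the first suspect, but it is very unlikely to accompany the deletion in three independent diploids.

All your attempts would still share one rich medium, with cool incubation as the only concession to the mutant. Whether a temperature is permissive can depend on what the cells are growing on. If that holds here, YES could be killing a viable deletion strain, and you might needlessly turn to building conditional alleles.

My grounds come from just one gene in one budding yeast background. W303 spores lacking the cytokinesis gene HOF1 die on rich YPD at 25°C, while most grow on synthetic glucose medium. The mechanism is unknown, so for your organism this is only a suspicion. Divide tetrads from one sporulation between YES and a defined glucose medium such as EMM, supplemented for every auxotrophy, at both 25°C and about 20°C. Divide mutant by wild-type colony counts for each condition, and adopt whichever comes closest to one. If the defined plates win, do as one must for W303 hof1Δ: dissect directly onto them, and keep the segregants off rich medium during patching, crossing and growth for freezing.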